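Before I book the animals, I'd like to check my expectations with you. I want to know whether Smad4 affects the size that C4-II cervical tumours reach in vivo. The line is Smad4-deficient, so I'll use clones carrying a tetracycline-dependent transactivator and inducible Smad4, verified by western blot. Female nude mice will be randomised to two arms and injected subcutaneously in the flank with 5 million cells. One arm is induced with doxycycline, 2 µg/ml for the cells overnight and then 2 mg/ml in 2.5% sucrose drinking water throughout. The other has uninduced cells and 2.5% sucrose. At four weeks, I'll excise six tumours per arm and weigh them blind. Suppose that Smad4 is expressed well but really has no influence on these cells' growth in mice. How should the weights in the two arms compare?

Let's follow the cells from dish to balance. With Smad4 assumed irrelevant, any systematic difference has to come from the induction treatment. The cells first spend a night in 2 µg/ml doxycycline, an ordinary induction dose that is unlikely to reduce viability or engraftment. Both arms should therefore start with effectively the same inoculum.

Over the next four weeks, could doxycycline itself slow growth? It can inhibit mitochondrial translation and matrix metalloproteinases, and only one arm receives it. But the tumour never sees the 2 mg/ml in the bottle. After incomplete absorption and clearance, we'd expect roughly one to a few µg/ml in plasma, much of it protein-bound. Mitochondrial changes can begin around there, but substantial growth inhibition generally takes roughly 10 µg/ml or more in culture. To stand out among six xenografts per arm, the drug would probably need to cut weight by a third or more, which seems unlikely at this exposure.

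We might also lose tumour mass if bitter water makes the mice drink and eat less. Sucrose helps, and a sustained deficit large enough to matter should show in body weight and hydration checks. At excision, we collect tumour cells, stroma and fluid in the same way from both arms.

So we should expect similar weights in the two arms, with overlapping ranges and at most a small reduction on doxycycline. If the real experiment shows marked suppression, a transactivator-only clone with and without doxycycline would confirm that Smad4 is responsible.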